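Anyone analyzing RNA sequencing would naturally assume that twice the total reads means twice the reads for every gene. Many genes don't oblige. Divide them all by one factor per sample, and they retain or acquire trends with library size, which can make unrelated genes appear to work together.

Cell biologists similarly trust a co-transfected GFP. But add extra copies of a rare threonine transfer RNA, and GFP can climb along with the protein being studied, possibly because that RNA decodes more codons than expected. Division then erases some of the response. Each field has trusted a divisor without watching how it behaves.

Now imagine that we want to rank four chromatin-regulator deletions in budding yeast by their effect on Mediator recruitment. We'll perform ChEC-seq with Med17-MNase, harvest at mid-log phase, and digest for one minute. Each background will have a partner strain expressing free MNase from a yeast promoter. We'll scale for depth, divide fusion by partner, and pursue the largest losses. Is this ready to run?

Notice that every condition brings its own divisor, which that condition may change. When this happens, a ranking partly orders the references. Our deletions are the added transfer RNA, and free MNase is our GFP: its expression and cutting can respond to genotype. And as in RNA sequencing, one depth factor needn't repair things. A deletion that merely doubled upstream control signal would seem to halve binding, and might top our list.

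So add westerns of both proteins and an overlay of scaled control tracks. If either varies, normalize every strain within its own library. Divide the 500 bases upstream of each transcription start by the 500 centered on that gene's transcription end site, which is accessible, should lack Mediator, and receives the same digestion. With chromatin mutants, check that end-site accessibility isn't selectively altered. Then compare log2 ratios across gene sets, scoring free MNase separately as a negative control that should stay low throughout.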